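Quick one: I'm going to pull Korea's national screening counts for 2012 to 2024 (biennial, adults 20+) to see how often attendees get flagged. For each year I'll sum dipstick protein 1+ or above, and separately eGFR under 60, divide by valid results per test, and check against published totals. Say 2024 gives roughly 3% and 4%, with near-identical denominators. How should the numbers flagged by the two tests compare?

Each count is its rate multiplied by its denominator, so with near-identical denominators the counts follow the ratio of the rates. For that comparison to be wrong despite agreement with published totals, the error would have to lie somewhere those totals cannot reveal.

One such place is the assignment of categories. Including trace protein, or an eGFR band containing exactly 60, would change the number flagged while leaving the number tested intact. Reversing the order would require the protein count to be about a third higher, or the eGFR count a quarter lower. A whole misplaced band could do that, but the stated thresholds are standard, and reading the table labels makes such an error unlikely.

Ageing of the attendees is another possibility, since it could raise crude rates between 2012 and 2024 without any change at a given age. That would matter for a claim about changing underlying risk. Here the aim is to count how often attendees are flagged, and the two 2024 tests cover essentially the same people. Their age structure is part of what is being described and does not distort the comparison.

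Low eGFR should therefore flag about a third more people than dipstick protein in 2024: roughly 40,000 against 30,000 per million tested, or 10,000 more. The exact ratio should come from the unrounded counts. The tests capture different, partly overlapping groups, so the counts cannot simply be added to give the number flagged by either, and they represent single screening results rather than confirmed chronic kidney disease.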